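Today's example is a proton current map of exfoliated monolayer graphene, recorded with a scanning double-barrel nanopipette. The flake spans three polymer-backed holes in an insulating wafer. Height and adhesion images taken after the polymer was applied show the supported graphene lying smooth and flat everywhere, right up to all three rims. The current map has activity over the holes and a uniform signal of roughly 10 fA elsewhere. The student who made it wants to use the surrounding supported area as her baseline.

Current appears in a map like this wherever protons can both cross the crystal and continue to the polymer. Over a hole, the polymer is waiting directly underneath. Over the wafer, there is ordinarily nowhere to go, and you record the noise of your instrument.

When would that reasoning let you down? It can fail when a wrinkle lifts the crystal and leaves a cavity running to a hole, even a hole outside the scan. Protons may then travel along the cavity, probably through trapped water, and averaging those pixels into a baseline makes it too high. The evidence is slight and comes from monolayer boron nitride, but it is a reason to look at the morphology.

So look at hers. The supported graphene is flat all the way to every rim. Her images were also taken after coating, so they would include any wrinkles which that step created. There is no cavity to carry current, and the uniform reading agrees. Her baseline is right, and we can proceed in the ordinary way.

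First, reduce each trace to its settled value, for instance the final 100 ms of a 500 ms dwell. Next, inspect the current between the barrels, to be sure that quiet pixels were wetted as well as active ones. Then pool the supported pixels, staying far enough from the rims that the meniscus does not overlap them. Subtract their mean from the readings over the holes, and use their spread to describe the noise.

Now plot histograms of log current, keeping the support, the rims and the hole interiors apart, and dividing the interiors into featureless and wrinkled areas if both occur. Don't be alarmed by bright rims, since strain appears to ease the crossing.

Finish with the usual controls. Bare polymer should give much larger currents, thick boron nitride should give none, and the graphene should have no Raman D peak. With those satisfied, she can report her corrected currents.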